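What does a negative result actually exclude? When papillomavirus inserts into a chromosome, its circular genome breaks. A short PCR target reveals this only if the damage falls within it, so insertions that break the circle elsewhere go unreported.

Or take vesicles shed by mouse B cells. Whether the marker CD81 shows up depends on the culture stimulus, and it is unreliable when the cells receive only interleukin-4. Nobody knows why. These cases share a logic: succeeding on one variant doesn't qualify a test for another.

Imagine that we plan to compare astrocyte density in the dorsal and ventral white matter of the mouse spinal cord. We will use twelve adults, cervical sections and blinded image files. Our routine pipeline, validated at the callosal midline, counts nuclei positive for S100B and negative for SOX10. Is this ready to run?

Notice that a detector is leaving the population on which it earned our trust. Wherever a new population includes members without the recognised feature, the total shrinks with no warning. S100B is our CD81, and anatomical position replaces the culture stimulus. If ventral astrocytes express it less often, we will announce a shortage of cells that are really there.

I can't tell you that this happens in the cord. But within the corpus callosum itself, S100B goes from labelling nearly every GFAP-positive cell at the demyelinating midline to missing as many as a third or more laterally.

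So run a pilot first. Stain both cord regions for S100B, GFAP, SOX10 and DAPI. Count the SOX10-negative cells carrying either astrocyte marker, and calculate the fraction that each finds. Those fractions are upper bounds, since double negatives stay invisible. Adopt the marker with high, similar coverage in both regions, even if it means abandoning our pipeline.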